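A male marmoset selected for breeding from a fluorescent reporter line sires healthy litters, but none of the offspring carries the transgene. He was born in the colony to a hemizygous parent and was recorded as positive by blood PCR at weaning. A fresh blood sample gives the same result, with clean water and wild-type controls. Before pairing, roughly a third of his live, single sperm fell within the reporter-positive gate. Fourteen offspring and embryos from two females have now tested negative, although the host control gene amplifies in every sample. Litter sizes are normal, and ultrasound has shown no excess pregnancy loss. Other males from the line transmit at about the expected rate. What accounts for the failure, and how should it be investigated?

He is most likely a wild-type male carrying blood cells from a transgenic co-twin. Marmoset littermates share a placental circulation and remain blood chimeras for life, so repeating the blood PCR reproduces the same misleading result.

The sperm result does not establish that he is a carrier. Even carefully gated sperm from a chimeric male can fluoresce with no detectable transgene in their DNA. His twin's immune cells might deposit reporter protein on them, although this is unproven. Autofluorescence, a loose gate or spillover from the viability dye could also contribute, as could fluorescent leukocytes or their debris. If a third of his sperm transmitted the transgene, fourteen consecutive negatives would occur only about 0.3% of the time.

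A less likely explanation is a small contribution to his germline from a transgenic twin, although germline chimerism in marmosets is disputed. Fluorescence would overstate that contribution because developing sperm share reporter protein. Founder mosaicism does not fit his pedigree, and normal litters and transmission by other males argue against embryo lethality.

The investigation should run in this order:

- Check the birth and ultrasound records for littermates and their genotypes. A singleton birth does not exclude a twin lost in utero.
- Culture skin fibroblasts, then freeze, thaw and reculture them for at least five days to deplete blood-derived cells, which make untreated skin misleading.
- Compare blood, hair roots, these fibroblasts and purified sperm by droplet PCR or qPCR, alongside a proven transmitter and a wild type. Purify sperm by swim-up or gradient, check for round cells, and lyse with DTT and proteinase K, since otherwise leukocyte DNA is preferentially recovered.
- To trace the fluorescence, repeat the flow with the same controls, single-stain compensation, a DNA stain to select haploid cells and a marmoset-reactive CD45 antibody. Examine sorted positives under the microscope, but do not let glowing sperm overrule a negative PCR.

Positive blood with essentially negative fibroblasts and sperm confirms blood chimerism. Negative fibroblasts with reproducibly PCR-positive, clean sperm suggest germline chimerism. A true hemizygote should give one copy per diploid genome in hair and fibroblasts and 0.5 per haploid genome in sperm, in which case paternity and the offspring transgene assay need checking.

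If his sperm DNA is negative, replace him with a proven transmitter. Retest other breeders chosen on blood PCR or sperm fluorescence, and require positive fibroblast and sperm PCR before ranking males or predicting transmission.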